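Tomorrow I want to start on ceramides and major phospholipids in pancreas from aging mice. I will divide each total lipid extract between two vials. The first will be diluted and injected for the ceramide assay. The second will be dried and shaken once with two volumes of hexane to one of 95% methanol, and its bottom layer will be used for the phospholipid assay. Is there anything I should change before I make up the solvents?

A peak from the methanol layer reflects only the lipid that stays there after shaking with hexane. For pancreatic ceramides, water matters a great deal: at 5%, more than half the signal is lost relative to anhydrous methanol. That would push me to 2% water if I were reading ceramides from that layer. But mine come from the first vial, which never meets the hexane. The second supplies only major phospholipids, which stay mostly in the methanol at 5% water. I will make up the 95% methanol and carry on.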